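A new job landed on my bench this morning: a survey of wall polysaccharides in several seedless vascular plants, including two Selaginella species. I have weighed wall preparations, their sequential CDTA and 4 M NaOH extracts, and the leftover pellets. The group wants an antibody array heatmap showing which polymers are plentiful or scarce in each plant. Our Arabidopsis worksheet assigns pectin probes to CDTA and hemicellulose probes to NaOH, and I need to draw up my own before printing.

I cannot copy that worksheet. Spikemosses release their pectin epitopes mainly in NaOH, so my heatmap could show blanks where there is plenty of pectin. The evidence is semi-quantitative and rests most firmly on one species, so I should check the pattern in ours.

1. My priority is to put JIM5, LM19, LM5 and LM6 on the Selaginella NaOH extracts, adding CDTA as stocks permit. JIM5 is tempting to cut because it prefers partly methyl-esterified homogalacturonan and alkali removes esters. Yet it can still detect the polymer after 4 M NaOH. Labs differ on this, so LM19, which recognizes the unesterified form, will show whether JIM5 is missing material.

2. I can economize on xylan, xyloglucan and mannan probes for Selaginella, because those signals fall almost entirely in NaOH.

3. For each untested plant or tissue, I will pilot both antibody groups on both extracts. Even hemicellulose can turn up substantially in CDTA in some plants.

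4. For each antibody I will calculate the alkali share as NaOH signal / (CDTA signal + NaOH signal), from unsaturated spots representing equal starting wall mass. I will drop an extract only if it consistently contributes next to nothing. The share is not a mass fraction, and NaOH signals cannot tell me about native esterification.

5. If a signal surprises me, I will pretreat arrays with rising doses of an enzyme specific for that polymer, alongside buffer controls. A real signal should fade or vanish.

6. Before writing "scarce" beside pectin, I need sugar measurements on the starting walls, both extracts and the pellets. Much can stay insoluble in spikemoss, even after a day in each solvent, so extracting for longer will not rescue me. I will keep those pellets and fix some tissue, since immunolabeled sections can reveal pectin that extraction misses.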